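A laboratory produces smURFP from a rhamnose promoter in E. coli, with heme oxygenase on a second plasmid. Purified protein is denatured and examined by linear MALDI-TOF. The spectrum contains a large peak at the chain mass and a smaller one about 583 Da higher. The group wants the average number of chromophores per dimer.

Suppose cells make P chains and attach B biliverdins. The loaded fraction is f = B/P. If pigment supply limits B, as seems likely, stronger induction raises P and lowers f, so no fixed literature stoichiometry applies.

Denaturation separates chains but preserves covalent attachment. Assuming similar ionization, the heavy peak area H tracks B, and the light area L tracks P − B. Hence f = H/(H + L), and dimers average 2f chromophores, up to two.

Here L dominates, suggesting excessive expression. Each promoter needs its own titration, so try tenfold less rhamnose and remeasure.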